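Methanol and zinc sulfate turn plasma proteins into a pellet, which analysts discard before measuring steroids. Some steroid can go too, probably because it is bound to protein, and digesting the proteins first improves recovery. Any cleanup can remove a target attached to the waste.

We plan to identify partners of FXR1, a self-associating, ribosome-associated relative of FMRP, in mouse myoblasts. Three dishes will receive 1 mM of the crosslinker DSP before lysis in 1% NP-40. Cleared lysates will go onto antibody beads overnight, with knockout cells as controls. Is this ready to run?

The plan fastens the target to bulky neighbours and then removes bulky material, so the best-connected molecules risk being lost.

| Part | Plasma | Myoblasts |
|---|---|---|
| Target | Steroid | FXR1 |
| Probable carrier | Precipitated protein | Crosslinked network |
| Discard | Protein pellet | Clearing pellet |
| Error | Low recovery | Missing partners |

Digestion would destroy the complexes we want, so adjust the dose instead. An FMRP fragment is mostly insoluble at 0.5–1 mM DSP but stays soluble at 1–10 µM, about a hundredfold lower. For FXR1 this is a suspicion, which a pilot should settle.

Start near 10 µM for 30 minutes at room temperature, within a series spanning 0.5–100 µM plus an untreated control. A few twofold dilutions from 1 mM could miss the window. Blot equal cell equivalents of pellet and supernatant under reducing conditions, and choose the highest dose before FXR1 or a known partner shifts toward the pellet.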